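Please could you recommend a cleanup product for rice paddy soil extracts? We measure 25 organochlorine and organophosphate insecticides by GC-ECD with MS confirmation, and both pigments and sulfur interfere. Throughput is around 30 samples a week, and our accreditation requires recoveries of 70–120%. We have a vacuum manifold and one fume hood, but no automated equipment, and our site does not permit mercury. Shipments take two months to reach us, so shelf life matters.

I'd buy dual-layer graphitized carbon/PSA cartridges, 500 mg of each in 6 mL, such as Supelclean ENVI-Carb-II/PSA. They remove pigments and fatty acids, suit your manifold and keep well sealed. They won't reliably remove sulfur, so order high-purity copper granules (10 to 40 mesh) too.

Condition with 5 mL of acetonitrile/toluene (3:1), load 1 mL of extract, and elute with about 20 mL of the same mixture at 1 to 2 drops per second. The toluene releases planar compounds from the carbon. Concentrate below 40 °C with a keeper and exchange into hexane or isooctane, without going dry.

Then treat both insecticide classes together with the granules. Fine copper powder can degrade heptachlor, malathion, ethion and diazinon, but coarse granules largely spare them, probably because they have less surface area. Expect recoveries above about 80% for these in clean isooctane, though soil extracts and trace levels may differ.

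- Activate the copper that day with concentrated hydrochloric acid, then rinse three times each with ultrapure water, methanol and dichloromethane.
- Add it in portions until fresh copper stays bright. Refrigerate overnight, add more if it darkens further, and check that the sulfur peak has gone.
- If an organophosphate fails validation, check for residual acid and excess copper, then measure it in an untreated portion. Where sulfur obscures ECD peaks, quantify by MS in selected ion mode, provided your accreditation covers it.

There are two useful alternatives:

- Florisil cartridges (1 g) are cheaper and work well for lightly coloured organochlorine extracts, but polar organophosphates recover poorly.
- Tetrabutylammonium sulfite (EPA 3660B) is worth trying if granules fail and everything must run by ECD. It is mercury-free and made from storable salts, but takes more work and isn't necessarily gentler, so check every organophosphate, and endrin aldehyde if listed.

Before ordering in bulk, get a trial pack and spike your darkest soil at the reporting limit and ten times that, taking five replicates of each through both cleanups. Watch hexachlorobenzene, acephate and dichlorvos if they are on your list, as they are prone to losses on carbon, on PSA and during evaporation, respectively. Use matrix-matched standards, since organophosphates can otherwise exceed 120%.

Once it passes, about 1,000 cartridges from one lot should cover six months with QC. Ask for the expiry date, and reorder with three months' stock left.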